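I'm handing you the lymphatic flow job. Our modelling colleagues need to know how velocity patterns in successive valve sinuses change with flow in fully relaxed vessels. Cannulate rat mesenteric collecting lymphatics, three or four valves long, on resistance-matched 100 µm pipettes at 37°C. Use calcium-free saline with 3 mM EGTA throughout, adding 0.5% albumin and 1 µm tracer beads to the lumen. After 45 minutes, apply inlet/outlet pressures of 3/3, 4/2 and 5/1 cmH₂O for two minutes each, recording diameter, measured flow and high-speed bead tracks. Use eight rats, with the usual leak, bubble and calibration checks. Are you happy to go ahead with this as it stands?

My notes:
My first thought is that flow normally changes lymphatic tone through the endothelium, which would alter the geometry between steps. Here, though, 45 minutes in calcium-free saline with 3 mM EGTA should leave the muscle unable to respond, and any calcium brought in with the albumin is trivial against that much chelator. A passive vessel is exactly what the modellers asked for.

Prolonged calcium removal does loosen endothelial junctions, so I wonder about the wall and leaflets. The leaflets have a matrix core and move passively, and these solutions are ordinary for passive valve work. Extra seepage through the wall should be tiny beside the axial flow, and a significant hole would show in the leak check. I see no reason to change the buffer.

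The pipettes are about as narrow as the vessel, so they will take a good share of the pressure drop, and the reservoir difference won't be the difference across the valves. That would matter if I were inferring flow from pressure, but I am measuring it. Matched resistances keep the middle near 3 cmH₂O at every step. Upstream sinuses may widen slightly and downstream ones narrow, which the diameter records will capture. Both gradients push the valves open, while 3/3 gives me a no-flow baseline.

Then there is whether the beads really follow the fluid in the slow pockets behind the leaflets. Assuming ordinary polystyrene, a 1 µm bead settles only a few micrometres in two minutes and has negligible inertia, and albumin should limit sticking. Brownian wandering will blur the very slowest velocities, but the baseline shows me that floor. Viscous flow at this scale settles almost immediately, so two minutes leaves ample time for the wall to adjust and for tracks to accumulate.

I'm happy with it, and quite sure none of this threatens the comparison they need. I'll tell them yes and run the eight rats as written.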